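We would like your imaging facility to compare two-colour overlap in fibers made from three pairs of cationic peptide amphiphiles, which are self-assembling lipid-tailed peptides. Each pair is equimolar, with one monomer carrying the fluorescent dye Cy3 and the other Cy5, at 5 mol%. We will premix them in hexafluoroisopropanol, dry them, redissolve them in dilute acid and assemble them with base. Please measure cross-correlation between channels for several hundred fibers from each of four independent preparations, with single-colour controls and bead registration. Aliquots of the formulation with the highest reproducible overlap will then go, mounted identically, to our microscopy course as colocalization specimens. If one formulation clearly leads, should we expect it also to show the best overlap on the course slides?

At 5 mol%, your dyes will often sit within a few nanometres of each other, close enough for Cy3 to pass energy to Cy5. A well-mixed fiber could therefore look dimmer in the Cy3 channel, and neighbouring dyes of the same kind may also quench each other. Normalised cross-correlation is insensitive to uniform dimming, although added noise or patchy quenching can lower it. That could complicate a claim about molecular mixing, but you are choosing a specimen for its visible overlap, and the same quenching will occur on the course slides.

The dyes are also bulky, hydrophobic groups that can alter how the monomers pack, so a labelled pair might mix differently from its unlabelled counterpart. Your students will receive the labelled material at the same loading, however, so any such effect is already included in the ranking.

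Hexafluoroisopropanol can leave residues that influence assembly, while adding base can trap fibers in whatever arrangement forms first and, in excess, degrade Cy5. These effects could vary from batch to batch and produce a lucky winner. Four independent preparations expose that variation, and a formulation that leads clearly across them, among only three candidates, is unlikely to have done so by chance.

Finally, any remaining positive charge makes the fibers stick to glass, which may favour certain fibers or bundles, and two differently coloured fibers in an unresolved bundle can look like one mixed fiber. Identical mounting should reproduce that behaviour for the course. Your single-colour controls and beads account for bleed-through and channel offset, so the lead is unlikely to be a peculiarity of our microscope.

Yes, I would expect a clear, reproducible leader to give the best overlap on the course slides too, and I am fairly confident of that. The absolute scores may shift with the optics, but you are measuring the property you need in the very material you will hand over. Please go ahead as planned.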